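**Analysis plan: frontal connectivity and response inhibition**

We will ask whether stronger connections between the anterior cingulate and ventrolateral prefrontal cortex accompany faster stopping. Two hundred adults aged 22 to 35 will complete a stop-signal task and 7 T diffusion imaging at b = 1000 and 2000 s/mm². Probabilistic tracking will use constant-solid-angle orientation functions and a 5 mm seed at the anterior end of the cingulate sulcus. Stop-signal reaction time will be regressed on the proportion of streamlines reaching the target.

Before fitting any regression, we will inspect the ventrolateral prefrontal and insular routes and, unless both appear reliably, retrack after dividing deep frontal orientation amplitudes by their across-participant standard deviation (SD). Anterior–posterior orientations dominate that white matter and impede lateral streamlines, so an uncorrected value near zero may reflect failed tracking.

After aligning voxels and orientations, we will calculate F′(v,d) = F(v,d) / SD(v,d) for each voxel v and direction d of the crossing region, in native space. Very small SDs will be floored, voxel totals restored and tracking settings held constant.

Since the added streamlines have not been shown to follow real axons, we will compare reweighting with simple flattening of the same region. We will count arrivals in both targets and in a lateral area with weak tracer connections. Greater selectivity will justify using the reweighted predictor, whereas equal performance will lead us to try a sharper model.

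These choices will be fixed before we examine behavior. If we reweight, we will justify the pathway from macaque tracing and report the association with stopping under both pipelines.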